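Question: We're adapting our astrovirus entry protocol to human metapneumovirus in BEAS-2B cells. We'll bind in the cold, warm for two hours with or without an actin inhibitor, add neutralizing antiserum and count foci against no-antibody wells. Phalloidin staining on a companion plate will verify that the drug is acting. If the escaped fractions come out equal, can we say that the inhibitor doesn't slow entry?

Best answer: With a negative result people usually suspect a dead drug, but your staining will address that.

The weak point is a single observation time inherited from another system. A change in rate shows only while the process is unfinished, and once fast and slow samples have both reached the end, they look alike. If your virus escapes the antiserum early, even a severalfold delay could be over by two hours, and you would wrongly dismiss a role for actin.

That is a real prospect. Metapneumovirus in these cells is about 60% escaped by ten minutes. Two hours suits astrovirus 1 with polyclonal serum, where half-escape comes long after even genome release, at about 45 minutes. Escape timing belongs to a particular combination of virus, cells and antibody.

Equal fractions would show only that there is no difference at two hours. Run vehicle wells with your antiserum at 0, 5, 10, 20, 60 and 120 minutes, checking for almost complete neutralization at zero. If five minutes is already past half-escape, repeat with earlier samples. Then test the inhibitor where the escaped fraction is 0.5.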